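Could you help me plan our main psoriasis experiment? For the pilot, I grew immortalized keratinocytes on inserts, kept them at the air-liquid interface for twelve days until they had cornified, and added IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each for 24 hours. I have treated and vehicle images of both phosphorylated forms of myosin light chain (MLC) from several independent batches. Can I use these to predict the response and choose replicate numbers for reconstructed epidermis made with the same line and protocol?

Your twelve days at the air-liquid interface are the deciding detail, because they mean the pilot was already stratified epidermis. Prediction becomes unreliable when it starts from monolayers, where these cytokines can raise phospho-MLC even on soft gels while lowering it in tissue. You are staying within one model, so use the pilot's direction and size in the ordinary way.

1. Outline the epidermis consistently in the pilot images, and confirm that treated and vehicle sections were acquired with the same settings. Measure mean intensity and subtract background, keeping the two phosphorylated forms separate.

2. Average fields within each insert, then inserts within each batch and condition. The independent batch is your replicate.

3. Calculate d = ln(treated/vehicle) for every batch. Exponentiating the mean of d gives your predicted fold change. Keep the standard deviation of d, called s, for planning.

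4. Choose one phosphorylated form as the primary endpoint, and decide the smallest log change worth detecting, Δ. For 80% power at a two-sided 5% level, start with about n = 7.85 × (s/Δ)² paired batches. Refine this with a paired t-test power calculation, since the approximation runs low for small samples. Try a larger s too, because pilots estimate variability imprecisely.

5. Run the main experiment with the same culture age, doses, exposure and fixation. Randomly assign inserts within each batch, stain the pairs together, and code the slides before imaging.

6. Confirm stimulation by measuring IL-8 or CCL20 induction, using a criterion chosen beforehand.

7. Test the new log ratios against zero, and report the fold change with its confidence interval. Add layer-specific intensities and border continuity as secondary outcomes, and describe the finding as a change in phosphorylation, since staining does not measure force.

You can begin the calculation with the images you already have.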